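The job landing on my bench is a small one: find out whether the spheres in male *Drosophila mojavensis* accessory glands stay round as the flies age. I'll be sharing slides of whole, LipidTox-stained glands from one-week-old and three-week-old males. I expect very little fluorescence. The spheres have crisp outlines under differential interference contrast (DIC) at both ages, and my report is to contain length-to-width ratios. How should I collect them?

Weak fluorescence in an unopened gland would matter if I were deciding whether neutral lipid was present. *D. willistoni* shows why: its globules are easily missed with LipidTox in whole glands, yet take the stain after puncture. A claim of absence would need opened glands with their contents retained, a positive control and a second dye.

But I'm measuring the shape of things I can already see. DIC supplies their outlines regardless of how they stain, so the shared slides give me everything I need. I'll call the objects spheres, since those optics say nothing about composition.

I'll have the ages hidden from me, sample the same gland regions in every male, and focus on each sphere at its widest. Dividing the longest axis by the perpendicular width gives a ratio of one for a circular outline. Then I'll take a median per male and compare ages with males as replicates.

I'm booking the DIC microscope and using the glands as they are.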